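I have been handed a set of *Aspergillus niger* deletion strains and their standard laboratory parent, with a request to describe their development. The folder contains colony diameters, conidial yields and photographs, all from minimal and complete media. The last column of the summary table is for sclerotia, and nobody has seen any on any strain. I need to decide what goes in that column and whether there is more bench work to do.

I was about to write "not assessable", since a parent without sclerotia cannot reveal a loss. But this strain can make plenty if I give the trait its own plates. I will spread 25–100 conidia per plate on malt extract agar with 1% (v/v) Triton X-100, incubate for six days at 30°C and count sclerotia per colony. Adding detergent to our existing recipes will not do, because induction fails on minimal and complete media. I will trust a mutant's zero only if it grows adequately and the parent beside it responds.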